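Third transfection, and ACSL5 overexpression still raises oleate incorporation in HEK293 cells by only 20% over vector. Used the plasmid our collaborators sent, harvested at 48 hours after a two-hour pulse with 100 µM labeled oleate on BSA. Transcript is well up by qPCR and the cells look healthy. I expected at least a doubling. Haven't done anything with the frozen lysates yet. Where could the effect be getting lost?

My best bet is that the two-hour pulse hides it. By then, incorporation largely reflects downstream esterification and fatty acid supply, and HEK293 cells already have their own synthetases, so 20% can be a real result.

Go to the frozen lysates first. Blot for ACSL5 and measure oleoyl-CoA synthesis against vector, using a few micrograms of protein for five minutes, provided the lysis buffer wasn't denaturing.

- If activity is up severalfold, the cell assay is limiting. Try 1, 5 and 15 minute pulses with 10 to 25 µM oleate at a fixed BSA ratio, then wash with cold 0.5% fatty-acid-free BSA. Separate the lipids by TLC, since a triglyceride increase can disappear in total counts.
- If there is little extra protein, check transfection efficiency by staining or GFP, aiming above 70%. The qPCR can be inflated by plasmid DNA, so it needs DNase and a no-RT control.
- If protein is abundant but activity is barely changed, suspect a mutation, an inactive splice variant or an interfering tag. Sequence the whole plasmid, which is worth doing now for any gifted construct. A C-terminal tag can weaken some ACSLs, probably by hindering active-site closure. That is uncertain for ACSL5, so if yours has one, compare it with an untagged version at matched expression.

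If the enzyme is active and short pulses still show little, use the lysate assay as your functional readout, or knock down endogenous ACSL3 and ACSL4 to lower the background.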